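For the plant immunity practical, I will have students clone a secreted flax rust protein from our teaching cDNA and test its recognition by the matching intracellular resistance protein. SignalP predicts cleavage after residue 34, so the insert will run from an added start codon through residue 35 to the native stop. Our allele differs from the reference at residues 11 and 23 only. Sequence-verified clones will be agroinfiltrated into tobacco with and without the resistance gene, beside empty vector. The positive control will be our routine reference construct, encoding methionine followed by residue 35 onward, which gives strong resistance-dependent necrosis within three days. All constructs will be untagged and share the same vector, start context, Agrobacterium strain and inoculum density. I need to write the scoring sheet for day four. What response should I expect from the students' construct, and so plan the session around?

The resistance protein sits inside the plant cell, so the rust protein has to be there too. A retained signal peptide would send it into the secretory pathway and could weaken recognition, but the students' insert omits the first 34 residues and supplies its own start codon. Its product should stay inside the cell.

Allelic differences deserve attention, because a single substitution can let an effector escape recognition. Here they lie at residues 11 and 23, both within the discarded segment. The students' construct therefore encodes methionine followed by the reference sequence from residue 35 to the end, which is exactly the protein made by my positive control. That also settles any worry about the SignalP prediction. Even if the fungus cleaves a few residues away, the control begins at the same place and is already known to work.

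Could the same protein be made in a different amount? The vector, start context, Agrobacterium strain and inoculum density all match, and neither construct has a tag to affect stability. There may be synonymous differences in the cDNA, but those are very unlikely to abolish a strong response, and sequence verification excludes cloning errors. Uneven infiltration by beginners may produce some patchy or failed spots, though it would affect the reference too. Wounding and reactions to Agrobacterium will show in the empty-vector patches, while the patches without the resistance gene will reveal any toxicity. Since the reference responds within three days, day four leaves some margin for a slower leaf.

I expect the students' construct to give strong necrosis with the resistance gene, indistinguishable from the positive control, and no necrosis without it or with empty vector. I am about as confident of this as I can be of anything in a class practical. I will keep the design as it stands and write the scoring sheet around a clear, resistance-dependent hypersensitive response on day four.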